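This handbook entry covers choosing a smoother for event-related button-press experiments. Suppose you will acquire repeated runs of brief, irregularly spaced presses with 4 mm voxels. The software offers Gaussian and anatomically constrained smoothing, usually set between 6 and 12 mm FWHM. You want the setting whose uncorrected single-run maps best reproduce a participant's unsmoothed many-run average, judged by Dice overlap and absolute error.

1. Always score unsmoothed maps too, along with each smoother at 3, 6, 9 and 12 mm. In motor mapping at this resolution and your usual widths, constrained smoothing beats the Gaussian, yet both trail no smoothing when the reference includes the scored runs.
2. Leave the scored run out of the average. Otherwise the two share noise, which may give lighter smoothing an unfair edge.
3. Smooth white noise with both methods at one FWHM on the participant's grid, and compare gray matter variance. The constrained method averages fewer voxels because it cuts connections at cortical boundaries. Whether this drives much of its lead remains unresolved.
4. If the variances are similar, keep the widths. If the constrained variance is higher, narrow the Gaussian to match and rescore on held-out runs. This approximately equalizes noise reduction, since real noise is spatially correlated.
5. If the lead disappears, pick the better of the narrower Gaussian and no smoothing. If it holds, credit anatomy and use constrained smoothing at widths that also beat no smoothing.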